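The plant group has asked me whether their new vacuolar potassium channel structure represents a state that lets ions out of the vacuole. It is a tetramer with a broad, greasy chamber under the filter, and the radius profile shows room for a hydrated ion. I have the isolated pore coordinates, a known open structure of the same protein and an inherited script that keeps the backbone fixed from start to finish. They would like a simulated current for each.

That script could decide the answer for me. A greasy chamber may shut by losing water after a slight inward shift of its helices. If I forbid the shift, I could measure a healthy current through a closed channel.

For both structures, I will keep backbone restraints only for about 50 ns of filling after minimization. Then I will free the whole protein for 200 ns or more without voltage, until chamber water, cross-pore Cα spacing, side-chain directions and hinge hydrogen bonds settle. Production stays unrestrained, with five to ten runs of about 1 µs in 1 M KCl at 300 mV. My field is voltage divided by box height, and my current is net crossings times the elementary charge divided by time.

I will say "non-conducting" only if hydration and current both drop well below the open structure's, even if some water lingers. I must also exclude lipid intrusion, subunit separation and shrinkage shared by the control. Evidence outside BK-like channels is thin, so I want modest narrowing that repeats across independent releases, and I will leave its physiological meaning open.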